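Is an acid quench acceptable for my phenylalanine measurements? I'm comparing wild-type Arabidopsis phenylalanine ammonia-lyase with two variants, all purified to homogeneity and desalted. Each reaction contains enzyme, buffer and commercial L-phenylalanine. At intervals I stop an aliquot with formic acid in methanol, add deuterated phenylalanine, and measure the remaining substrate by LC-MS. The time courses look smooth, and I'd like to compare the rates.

Yes, your quench is fine. Acid inflates phenylalanine readings when a sample contains arogenate, as extracts of plants with an overactive shikimate pathway can, and those need alkaline handling. Your tubes hold purified enzyme and purchased substrate, with nothing that supplies arogenate, so the phenylalanine you detect is what remains of what you added.

Calibrate using the ratio to the deuterated standard, include a control without enzyme, and fit the early, linear part of each time course. Divide the slopes by enzyme concentration and compare the variants at the same starting substrate concentration.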